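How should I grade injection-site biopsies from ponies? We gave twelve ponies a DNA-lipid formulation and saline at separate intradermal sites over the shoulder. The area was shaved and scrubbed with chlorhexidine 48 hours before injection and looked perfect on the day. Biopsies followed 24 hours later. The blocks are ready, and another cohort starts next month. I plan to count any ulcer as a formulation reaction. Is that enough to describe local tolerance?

Your sections record three days of events, beginning with the razor and scrub. That preparation can leave microscopic ulcers in equine skin that looks recovered, including at saline sites and away from the needle. Your rule would blame them all on the formulation.

1. Expect a background of focal ulcers with mixed perivascular dermatitis. Lymphocytes usually dominate, with macrophages around vessels and under ulcers. Neutrophils vary and may spread through the deep dermis in more inflamed sections. Saline sites may also swell slightly.

2. Code the slides and grade the epidermis, papillary dermis and reticular dermis separately.

3. Add counts, because H&E grades may not separate DNA from saline. Stain for calprotectin and average the positive myeloid cells in five random fields per dermal layer. Leave out epidermis and hair sheaths, which also stain. Compare sites within each pony, paying particular attention to the reticular dermis.

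4. Attribute ulcers to the formulation only where they exceed the control background. Similar ulceration across prepared sites points to preparation. Crucially, it does not demonstrate epidermal safety, because existing damage can hide a treatment effect.

5. Next month, reduce the injury itself, which matters most for judging the epidermis. Consider clipping gently before injection and shaving only immediately before biopsy. This still eases sectioning but gives inflammation little time to develop.

6. Treat all injection sites alike, down to the local anaesthetic. Collect prepared but uninjected skin and untouched skin. Include ponies receiving only vehicle, since systemic responses can raise counts at a treated pony's saline sites.

The evidence is limited. Late shaving has not been tested, the contributions of razor and scrub have not been separated, and ulcer frequency and healing time are unknown. Take pilot biopsies before relying on either a new preparation or a longer wait.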